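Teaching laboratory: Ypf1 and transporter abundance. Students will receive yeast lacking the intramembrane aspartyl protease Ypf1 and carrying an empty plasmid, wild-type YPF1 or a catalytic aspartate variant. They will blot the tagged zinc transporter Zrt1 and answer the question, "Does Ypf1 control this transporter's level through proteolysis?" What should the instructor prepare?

A transporter band reflects synthesis and removal, which a protease might influence by cutting or by binding. Aspartate substitutions can disturb both. In mammalian SPPL2c they stop cleavage, weaken Frey binding and eliminate the rise in coexpressed Frey, although an inactive PAL-motif mutant still gives that rise. Ypf1 need not follow suit, but the class should check.

1. Add a strain expressing a Ypf1 PAL mutant, so that one mutant retains both catalytic aspartates.
2. Test it beforehand on a known substrate, because it is informative only if inactive.
3. Have students blot Zrt1 and Ypf1 from replicate cultures of all four strains. Unequal protease expression could otherwise mimic a lost effect.
4. Teach that normal regulation by either inactive mutant makes cleavage unnecessary. If both fail, require evidence that they still bind Zrt1 before favoring proteolysis, since poor binding could give the same blot.
5. If the fourth strain cannot be validated before term, change the worksheet question to "Does regulation require this aspartate?"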